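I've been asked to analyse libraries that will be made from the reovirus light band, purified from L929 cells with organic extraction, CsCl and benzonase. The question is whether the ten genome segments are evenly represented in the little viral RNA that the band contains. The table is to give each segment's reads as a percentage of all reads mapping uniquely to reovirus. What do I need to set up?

My first thought is whether I need an uninfected gradient as well. This purification leaves host RNA at the light-band position even when the cells contain no capsids. If I were naming mouse transcripts as cargo, I would have to look for enrichment over that fraction from identically handled uninfected cells, and I couldn't take benzonase-resistant rRNA as proof of enclosed ribosomes.

But my table divides reads from one viral segment by reads from all ten. Mouse reads enter neither number, so it makes no difference to the arithmetic whether they came from inside a shell. They use up some sequencing depth, and that is all. An uninfected fraction would give me nothing to correct.

So the ordinary analysis will do. I'll align to a combined mouse and reovirus reference, keep the uniquely mapped viral reads, and calculate the ten percentages for each replicate. Longer segments yield more reads, so I'll put each segment's share of genome length beside them. I'm going ahead with the libraries as planned.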